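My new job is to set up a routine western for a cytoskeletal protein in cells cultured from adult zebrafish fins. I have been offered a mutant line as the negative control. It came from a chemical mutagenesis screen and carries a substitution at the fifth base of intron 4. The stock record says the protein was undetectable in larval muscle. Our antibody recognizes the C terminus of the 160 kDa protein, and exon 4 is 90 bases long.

Records like this arise when someone blots one tissue with one antibody, sees nothing, and attaches that result to the allele. Splicing and detection limits can both differ in another preparation. Mouse Atchoum fibroblasts, for instance, contain GCN2 even though that splice allele was reported to abolish it in macrophages.

Our fish retain the first two donor bases, so my working expectation is a band in fin cells. Some transcripts may splice normally. Others may skip exon 4, removing 30 codons in frame. At 0.11 kDa per codon, that costs about 3.3 kDa, which I probably cannot resolve at 160 kDa, and the C-terminal epitope would survive.

I will obtain a validated deletion line and load its fin cells beside wild-type and splice-mutant fin cells on a single membrane. Signal missing only from the deletion indicates leftover protein, while signal in all three points to cross-reactivity. If protein remains, the deletion becomes our routine control. This allele could still be a true null, but I will rely on that only after seeing it in these cells with our antibody.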